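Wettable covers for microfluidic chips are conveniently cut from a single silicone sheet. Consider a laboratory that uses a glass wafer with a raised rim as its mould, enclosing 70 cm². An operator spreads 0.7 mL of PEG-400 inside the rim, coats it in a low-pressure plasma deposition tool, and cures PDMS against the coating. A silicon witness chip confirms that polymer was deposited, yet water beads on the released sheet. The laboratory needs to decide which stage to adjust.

A witness chip records deposition on a solid, so it cannot show whether a film on liquid survives casting. Survival depends chiefly on liquid depth, which here is 100 μm. Transfer requires about 20–30 μm and fails above roughly 50 μm. The probable explanation is that the buckled film breaks and sinks unless its troughs are supported by the mould.

To obtain a suitable layer, activate the mould in Ar/O2 plasma and record its dry mass. Flood it with 0.1 g/cm² of PEG, then drain it face downward at about 35° under vacuum, initially for 60 minutes. The retained mass m, in grams, gives the depth:

Depth (μm) = 10,000 × m/(1.123 × A), where A is the area in cm².

Vary the draining time until this mould retains about 0.15–0.24 g, noting that liquid on the rim inflates the result. After plasma treatment, the film should be continuous and matte.

These limits rest on few depths in one apparatus. Verify them on new equipment by measuring contact angles across a short depth series.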